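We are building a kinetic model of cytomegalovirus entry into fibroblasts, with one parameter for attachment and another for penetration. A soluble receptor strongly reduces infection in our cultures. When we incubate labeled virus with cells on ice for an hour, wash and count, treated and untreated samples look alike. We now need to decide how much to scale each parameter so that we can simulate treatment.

The counts were made on ice, whereas the model describes cells at 37°C. Cold counts may mostly reflect heparan sulfate tethering, so they cannot fix the attachment parameter.

Delivered capsids equal particles per cell, N, times the penetrated fraction, f. Dividing treated by control gives:

Relative delivery ≈ (N treated / N control) × (f treated / f control) = A × P.

Using cold counts sets A to 1. If warm retention actually halves, the inferred P is half its true value, exaggerating the penetration block.

Measure both factors instead. Preincubate dual-labeled virus with buffer, inhibitor or inactive protein for two hours at 37°C. Add it to cells at 37°C for 20 minutes, replace it with medium containing the same treatment, and fix 100 minutes later. Count surface and internal particles for N, and the fraction of capsids lacking envelope signal for f.

Fit the model to A and P, leaving any further infection loss unexplained. Evidence for this temperature gap is limited, so check an early time course for degradation, which also lowers N.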